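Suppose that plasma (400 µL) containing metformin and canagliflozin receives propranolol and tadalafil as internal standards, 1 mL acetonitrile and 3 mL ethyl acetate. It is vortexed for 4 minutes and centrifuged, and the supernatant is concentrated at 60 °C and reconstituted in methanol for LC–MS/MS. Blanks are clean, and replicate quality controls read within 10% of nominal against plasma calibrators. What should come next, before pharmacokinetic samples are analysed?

The first question is whether one extraction recovers enough of two such different drugs. Metformin is charged and very polar, so some may remain in any aqueous layer, although acetonitrile makes the organic phase more accommodating than ethyl acetate alone. Canagliflozin is highly protein-bound, but ten volumes of organic solvent and four minutes of mixing should denature the protein and release it, leaving little in the pellet.

Incomplete recovery would matter if it compromised sensitivity or varied between samples. Plasma calibrators undergo the same losses, so even a steady 50% recovery would cancel. Replicate controls within 10% do not prove high recovery, but they show that it is consistent and adequate at the levels tested. There is no reason here to redesign the extraction.

A remaining consideration is that propranolol and tadalafil may not track their analytes perfectly across different people's plasma. The present results give no sign of trouble, and routine testing of individual donors will show whether any variation approaches the usual 15% limit.

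The next step is to keep the procedure and complete ordinary validation. Compare plasma spiked before extraction with extracts spiked afterwards to document recovery at low, middle and high concentrations, and assess matrix effects and selectivity in at least six plasma sources. Confirm the quantification limit, between-day accuracy and precision, carryover and dilution integrity, together with bench-top, freeze–thaw, frozen and processed-sample stability. The method is likely to pass, after which pharmacokinetic samples can be run with plasma calibrators, controls and incurred-sample reanalysis.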